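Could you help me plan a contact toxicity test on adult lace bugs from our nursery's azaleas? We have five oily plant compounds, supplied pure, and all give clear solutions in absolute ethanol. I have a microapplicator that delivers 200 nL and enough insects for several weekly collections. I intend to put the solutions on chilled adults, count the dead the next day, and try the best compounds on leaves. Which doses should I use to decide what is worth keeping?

Put 0.01% Tween-80 in every dose and control from the start. A lipophilic compound can dissolve completely in ethanol and still deliver too little to the insect, so your present plan could discard useful candidates. The surfactant probably helps spreading and uptake on the waxy cuticle.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute this 1% stock hundredfold in ethanol to make your vehicle.
2. Dissolve each compound in the vehicle at 1.5 mg/mL, which gives 300 ng in 200 nL.
3. Make threefold dilutions in that same vehicle for doses of about 100, 33, 11 and 3.7 ng. Run a pilot and recenter the range.
4. Apply 200 nL to each chilled adult's abdomen, using about ten insects per dose in each of three cohorts. Give controls the complete vehicle.
5. Count deaths at 24 hours. Control mortality should be below 10%. Correct with (T − C)/(1 − C), where T and C are the treated and control proportions dead, and fit the dose–response curve. State the vehicle beside each LD50.
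6. Before rejecting a compound, test matched doses with and without Tween-80, each against its own control. Killing that appears only with surfactant means formulation was limiting. If neither works, try other adjuvants or solvents, higher doses, synergists or injection.
7. For leaves, dilute a DMSO stock into water containing 0.01% Tween-80, holding DMSO near 0.1% in treatments and controls. Dry the deposits and confine the bugs on them. Record intoxication and death separately at 24, 48 and 72 hours, since residues may need two days to kill.

Omitting surfactant can understate potency tenfold or more, but the evidence covers few compounds and insects, and 0.01% is not a proven optimum. Step 6 will show whether it helps in lace bugs and whether they tolerate it.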